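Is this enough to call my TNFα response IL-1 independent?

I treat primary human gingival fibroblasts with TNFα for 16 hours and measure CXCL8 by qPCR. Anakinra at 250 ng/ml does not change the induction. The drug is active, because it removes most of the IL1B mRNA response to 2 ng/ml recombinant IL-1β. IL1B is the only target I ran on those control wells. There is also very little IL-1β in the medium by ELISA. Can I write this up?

Your positive control measures IL1B, but your claim concerns CXCL8. Two genes sharing a receptor can need very different amounts of ligand. If CXCL8 plateaus at a hundredth of the IL-1 present, you could remove 99% of the activity and barely touch it. The ELISA does not settle this, since tens of picograms per milliliter can drive a sensitive gene.

Start by running CXCL8 on your leftover control cDNA. If anakinra failed to block it there, your negative result is inconclusive. The necessary dose has to be found in your own fibroblasts:

1. Titrate IL-1β and measure both transcripts at 16 hours. Continue down until CXCL8 is at baseline, even if that takes you below 1 pg/ml.

2. Estimate how much anakinra you need. Effective ligand is L/(1 + B/K), where L is the IL-1β concentration, B is the anakinra concentration and K is its dissociation constant. The result must lie near the bottom of the CXCL8 curve. Reading your inhibited IL1B level off the IL1B curve estimates how much activity currently gets through.

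3. Titrate anakinra against an IL-1β dose that fully induces CXCL8 and covers plausible endogenous exposure. Choose a nontoxic concentration that brings CXCL8 itself close to baseline. This is the step that matters most.

4. Repeat vehicle, TNFα and IL-1β, each with and without that concentration.

5. Cross-check with IL1B knockdown, measuring IL-1β protein in lysate and medium. A partial knockdown can also leave enough to saturate CXCL8.

If the TNFα response survives while IL-1β-induced CXCL8 disappears, you have support for IL-1 receptor independence under your conditions. If only knockdown works, consider incomplete blockade, intracellular action or off-target effects.

For now, you can write: "Anakinra did not reduce CXCL8 induction, but adequate blockade was not established, so IL-1 may still contribute."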